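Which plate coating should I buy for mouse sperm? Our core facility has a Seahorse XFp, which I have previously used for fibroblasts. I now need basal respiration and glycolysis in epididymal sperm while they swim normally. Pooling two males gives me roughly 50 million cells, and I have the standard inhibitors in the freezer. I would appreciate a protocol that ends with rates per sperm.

The usual approach is to stick about a million sperm to a coated well, but that restricts the swimming you want to study. Simply omitting the coating leaves too little signal, because the instrument reads only 2 µl of the 200 µl well.

**Use uncoated wells with about eight million sperm each.** That puts 80,000 in the measuring chamber. It sounds suffocating, but the oxygen used during a reading returns during mixing and waiting, and basal rates hold for roughly 50 minutes.

1. Using wide-bore tips, prepare cauda sperm at 100 × 10⁶/ml. Finish any bicarbonate-dependent capacitation first.
2. Dispense 80 µl into six wells, reserving two as blanks.
3. Centrifuge at 1,300 × g for one minute, reverse the plate's orientation, and repeat.
4. Remove the supernatant and resuspend in 200 µl of modified Tyrode's medium at pH 7.4 and 37°C, with NaCl in place of HEPES and bicarbonate. Fill the blanks too.
5. Equilibrate for 12 minutes. Program each cycle to mix for two minutes, wait for one and measure for three.
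6. Drop the first two cycles, which are often unstable, and average the next four.
7. For basal respiration, subtract the oxygen consumption left after rotenone and antimycin A (1 µM each). For glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, bearing in mind that respiratory CO₂ also acidifies.
8. Mix each well afterward and count a 10 µl sample.
9. Calculate **rate per sperm = rate / (sperm per µl × 2 µl)**. Using the whole well's count makes the answer about 100 times too small.

Check that raw oxygen rebounds every cycle and untreated rates stay level. If recovery falls short, mix longer or load fewer cells. Watch for settling, which inflates per-sperm values. Support for this load is limited to one strain and instrument model, so try it on your own animals first.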